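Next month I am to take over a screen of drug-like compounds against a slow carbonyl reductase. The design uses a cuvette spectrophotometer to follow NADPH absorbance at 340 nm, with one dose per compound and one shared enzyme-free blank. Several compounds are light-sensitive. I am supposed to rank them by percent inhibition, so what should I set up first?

My ranking will rest on small differences between slopes, so I need to see the blanks with compound present. In the fluorescence plate assay of AKR1C3 reducing etiocholanolone, some enzyme-free blanks fall faster than the reactions, especially with plenty of indomethacin, and subtraction gives meaningless activities. I cannot assume that carries over to my enzyme in cuvettes, but if it does, I would be ranking drift, and one shared blank would hide it.

In a single session per compound, I will record replicate traces with and without enzyme at zero, half and full screening dose, using the planned substrate concentration. The light-sensitive compounds go first.

Where blanks start alike and their drift and scatter are minor beside the uninhibited rate, I will keep the optical readout. Where a compound only shifts the signal steadily, I will try NADPH standards at each dose and confirm a few samples by product analysis. Where drift swamps the reaction, rescaling will not help, so I will quantify chromatographically separated product, with blanks and solvent controls, and rank on that.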